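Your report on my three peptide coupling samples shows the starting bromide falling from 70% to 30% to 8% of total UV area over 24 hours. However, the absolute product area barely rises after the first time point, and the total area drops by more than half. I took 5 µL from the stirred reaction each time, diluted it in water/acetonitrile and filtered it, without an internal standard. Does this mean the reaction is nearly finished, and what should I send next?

No, you can't conclude that yet. The bromide is disappearing from the filtered samples, but product isn't replacing it, and area percentages hide that loss.

Most likely, peptide is precipitating in the reaction or on dilution, then being removed by the filter. Product may also stick to the membrane. Alternatively, the peptide is binding to palladium or forming byproducts that elute in the wash or solvent front. Inconsistent 5 µL sampling could contribute, especially from a slurry.

Please send three samples, made from 20 µL aliquots taken with a wide-bore tip while stirring well. Dilute the first twentyfold and filter it as before. Dilute the second equally in DMSO, sonicate it and centrifuge instead of filtering. Treat the third like the second, but add about 10 equivalents of DTT per palladium first. Give each the same amount of an internal standard such as caffeine, and include a starting bromide reference of known concentration, a blank and any deposit dissolved in DMSO.

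If DMSO restores the product, the problem is solubility or filtration, and you can work up once the bromide is confirmed low. Recovery only with DTT points to palladium binding. If neither helps, we should check for debrominated peptide and dimer with a longer organic wash, and you should stop the next reaction near the first time point. Meanwhile, keep this one cold and save the filters.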